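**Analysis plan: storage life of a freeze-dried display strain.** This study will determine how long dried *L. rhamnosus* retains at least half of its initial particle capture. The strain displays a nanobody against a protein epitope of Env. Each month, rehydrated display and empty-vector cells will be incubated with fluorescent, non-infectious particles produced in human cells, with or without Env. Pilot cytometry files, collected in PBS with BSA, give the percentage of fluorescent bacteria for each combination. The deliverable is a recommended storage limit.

The conventional calculation subtracts the Env-deleted signal from the Env-bearing signal, but this can remove too much. Env-deleted particles can adhere to lactobacilli more strongly than Env-bearing particles, probably because producer-cell glycoproteins bind bacterial lectins. Albumin does not prevent this. Oversubtraction could make a modest decline look like a loss of half the activity, shortening the storage limit.

All binding reactions, including a new baseline, will therefore use PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside. Particle stocks will be matched by p24, and all four strain and particle combinations will be reported.

Capture will be the display percentage minus the empty-vector percentage, both with Env-bearing particles. Retention will be capture at each month divided by baseline capture. The storage limit will be the last time point before retention falls below 0.5.

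Because support for this buffer is limited, rehydrated cells will first be tested with and without sugar. Env-deleted binding should drop severalfold while Env-bearing binding to display cells holds steady. If background persists, the sugar will be titrated.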